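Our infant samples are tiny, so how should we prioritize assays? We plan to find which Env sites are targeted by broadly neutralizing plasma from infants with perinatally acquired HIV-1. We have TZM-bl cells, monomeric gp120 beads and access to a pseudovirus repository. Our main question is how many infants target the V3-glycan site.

Most people would adsorb on gp120 first and pursue V3-glycan only where titers collapse. However, some broad plasmas that need the N332 supersite are hardly depleted that way. Findings vary by laboratory, and you would need to check how infant plasma behaves, using any spare volume.

Compare single and double N332-supersite glycan knockouts with their wild types, looking for an ID50 loss above 2-fold in four or more backgrounds, preferably of mixed subtypes. Spend your limited plasma on that comparison first, for every infant with breadth.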